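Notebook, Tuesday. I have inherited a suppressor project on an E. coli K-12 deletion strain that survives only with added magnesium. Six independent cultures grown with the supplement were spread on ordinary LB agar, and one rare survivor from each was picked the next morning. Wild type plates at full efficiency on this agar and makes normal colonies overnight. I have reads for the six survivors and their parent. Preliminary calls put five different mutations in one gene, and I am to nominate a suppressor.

Before trusting that count, I should ask what the plate rewarded. Recurrence can mislead when an assay also favors improvements in normal cells. At a spreading edge in soft agar, for instance, faster cells keep getting ahead for days, and a gene can be hit in every isolate without addressing the original defect. There I would want wild-type isolates taken through the same selection.

Here, though, wild type already plates at full efficiency. The only requirement was to form a colony overnight, and essentially every normal cell meets it. There was no prolonged race in which a better-than-normal variant could take over. Wild-type colonies from these plates would almost always just match their parent, so I will skip sequencing them and do the ordinary comparison.

First, I will check coverage and confirm that every survivor retains the original deletion, which rules out wild-type contamination.

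Second, I will finish calling variants, including large deletions, amplifications and insertion sequence movements, and subtract everything present in the parent.

Third, I will count independent hits per gene. The cultures were separate and the five alleles differ, so these are separate events. If the calls hold up in the reads, that gene is my leading candidate.

Fourth, I will look at the kinds of lesion. Stops and frameshifts would suggest that losing the gene's function rescues the strain. For any survivor without a hit, I will check the gene's promoter, operon and pathway partners.

Fifth, I will rebuild one allele in the original mutant, keeping magnesium present during construction so that I do not select fresh suppressors. I will then compare plating efficiency with and without the supplement, alongside the parent and the corresponding survivor.

I will nominate the recurrent gene as the candidate, and call it a suppressor once the rebuilt strain grows on plain LB.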